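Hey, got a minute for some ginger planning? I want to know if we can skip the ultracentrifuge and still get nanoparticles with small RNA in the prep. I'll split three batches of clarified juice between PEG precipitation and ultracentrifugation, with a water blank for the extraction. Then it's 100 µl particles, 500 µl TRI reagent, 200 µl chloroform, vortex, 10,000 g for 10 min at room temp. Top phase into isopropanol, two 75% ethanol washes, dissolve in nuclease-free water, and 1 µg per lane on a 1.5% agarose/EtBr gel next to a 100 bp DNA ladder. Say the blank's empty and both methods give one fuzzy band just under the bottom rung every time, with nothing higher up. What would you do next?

I'm wondering first what else could glow there. Ethidium stains DNA, but acidic TRI reagent sends most DNA into the interphase and organic layer. The chloroform is twice the usual proportion and the spin is warm, which could allow slight carryover, but DNA would have to be both abundant and uniformly short to explain this band. That seems unlikely. Residual PEG, polysaccharide or phenol could distort migration or the absorbance used for loading, but wouldn't readily make the same stained band from both methods.

Could handling have chopped up longer RNA? TRI inactivates nucleases, and the alcohol steps retain long RNA, so any breakdown most likely happened in the juice. Fragments still count as small RNA in the prep, although I wouldn't call them microRNAs or size them precisely against a DNA ladder. PEG can also collect RNA outside particles, but that matters mainly if I claim encapsulation.

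So I'd read this as probable small RNA recovered by both methods. Next I'd run each extract untreated, with DNase-free RNase A in low salt, and with RNase-free DNase, expecting only RNase to remove the band. If so, and particle sizing and RNA yield per millilitre of juice are comparable, I'd skip the ultracentrifuge and use PEG.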